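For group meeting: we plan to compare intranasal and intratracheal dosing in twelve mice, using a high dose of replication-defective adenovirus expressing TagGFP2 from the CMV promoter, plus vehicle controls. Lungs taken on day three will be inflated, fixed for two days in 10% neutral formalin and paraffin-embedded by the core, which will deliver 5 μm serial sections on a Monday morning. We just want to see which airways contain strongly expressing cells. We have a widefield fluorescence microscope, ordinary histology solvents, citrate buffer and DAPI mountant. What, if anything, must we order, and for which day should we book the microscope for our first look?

Our shopping list turns on whether TagGFP2 will still glow after the core has finished with it. Two days in formalin, followed by alcohols and hot wax, will cost us a good deal of fluorescence, and with a weak reporter we would go straight to antibody staining. But a high adenoviral dose with the CMV promoter should pack transduced cells with protein by day three. Neutral fixation holds that protein in place, and the loss need not be complete. Since we only want the brightest cells, a small surviving fraction could be enough.

Fixed lung has its own green glow, particularly from elastin and red cells. We are looking for filled epithelial cells beside darker neighbours, though, which look quite different from fibres or vessel contents, and the vehicle sections will show us the background. Those animals won't share any virus-induced inflammation, so autofluorescent macrophages could be more numerous in dosed lungs. Their granular appearance and position in the airspaces should keep us from confusing them with airway lining.

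Could processing favour one route? Both groups get the same fixation and embedding, so dim cells should disappear from both at a similar threshold. Intranasal dosing may leave more inoculum in the nose or stomach, but that is part of what we want to compare. As for the citrate buffer, heat retrieval exposes epitopes for antibodies and would risk destroying the folded protein we hope to see, so it has no role here. Dewaxing, rehydrating and mounting in DAPI takes only an hour or two.

We'll order nothing and book the microscope for Monday afternoon, viewing dosed and vehicle sections at the same exposure. We think bright cells are more likely than not to be visible, though survival varies with processing and other labs have had mixed results. Our one precaution is to leave the adjacent serial sections in wax, so that a blank first look can be followed by staining with a TagGFP2-reactive antibody before anyone concludes that delivery failed.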